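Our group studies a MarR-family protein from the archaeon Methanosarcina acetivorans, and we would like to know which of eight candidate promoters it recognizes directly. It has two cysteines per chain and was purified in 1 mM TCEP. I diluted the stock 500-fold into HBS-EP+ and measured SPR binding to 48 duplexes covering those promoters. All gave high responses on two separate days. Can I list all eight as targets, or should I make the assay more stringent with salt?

Hold off on both, and find out whether the protein oxidized. Your dilution left only 2 µM TCEP, and HBS-EP+ supplies no reductant. Even a single cysteine per chain can tether dimers to each other. Since SPR detects mass, these assemblies may give large signals on any DNA, quite reproducibly. Salt would not undo the links.

1. Prepare 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20, adding **1 mM DTT on the day**. Use it in the instrument and for every dilution. Continue purifying with 1 mM TCEP.
2. Pre-reduce the protein and repeat your experiment with no other changes. This is the decisive step. A collapse to a handful of positives means oxidation was probably hiding the real targets.
3. Examine reduced, untreated and peroxide-treated aliquots by mass photometry for heavy species that disappear with reductant. If reduction makes no difference, turn to electrostatic attraction, aggregation and adsorption to the surface.
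4. With DTT present, screen at 10, 100 and 1,000 nM alongside unrelated DNA. Occupancy follows C/(C + KD), so a concentration C at one tenth of KD fills under a tenth of the sites.
5. Take late-injection, reference-subtracted readings and compute %Rmax = 100 × response/Rmax. For one dimer, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Readings well beyond 100% point to multimers or several sites.
6. Truncate the selective duplexes and align them to identify the recognition site.

This masking is known from just one repressor, and multimers on the chip were inferred. Some family members instead let go of DNA upon oxidation, so keep both states in your comparison. A DTT effect would not establish redox control in cells. For that, measure target transcripts after oxidant exposure and in cysteine-to-serine mutants, checking that the mutant proteins still bind DNA.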